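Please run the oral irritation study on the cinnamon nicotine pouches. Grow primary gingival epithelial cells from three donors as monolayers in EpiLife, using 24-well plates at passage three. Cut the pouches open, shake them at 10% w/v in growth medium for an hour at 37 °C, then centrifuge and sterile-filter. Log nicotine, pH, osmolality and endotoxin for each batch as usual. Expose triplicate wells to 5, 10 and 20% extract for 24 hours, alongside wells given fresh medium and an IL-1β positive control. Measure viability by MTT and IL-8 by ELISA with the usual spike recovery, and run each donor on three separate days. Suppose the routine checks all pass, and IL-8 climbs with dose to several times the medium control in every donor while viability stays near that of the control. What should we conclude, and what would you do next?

A dose-dependent rise in IL-8 in every donor, with viability preserved, looks like a real inflammatory response. Pouches contain alkaline salts and soluble fillers, so I would suspect pH or osmotic stress, but both measurements passed. Endotoxin is similarly accounted for, and good spike recovery argues against the extract distorting the ELISA. Because the extract is made in growth medium and at least 80% of each exposure is fresh medium, nutrient depletion is also a poor explanation.

Could MTT be hiding damage? There is some risk that flavouring compounds reduce the dye or alter metabolism enough to mask modest cell loss. However, IL-8 is largely made on demand, so leakage from a few dying cells is unlikely to raise it severalfold. Nor could proliferation produce that increase in 24 hours. EpiLife is low in calcium, and any calcium from the pouches might nudge the cells toward differentiation, but I have no indication of a substantial load and doubt it would explain a response this large.

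The real limits concern what I claim. I cannot assign the effect to cinnamon, since nicotine, sweeteners and flavourings all rise together with dose. An unflavoured pouch and a nicotine-matched arm would matter if I had been asked which ingredient is responsible, but the question concerns the whole product, for which fresh medium is a reasonable control. Monolayers also lack a tissue barrier and salivary clearance, so a full day's exposure may overstate what happens in a mouth.

I am fairly confident in concluding that the pouch extract induces IL-8 release from gingival epithelial cells at concentrations causing no detectable loss of viability, consistent with irritation potential in vitro. I would analyse the data with the three donors as the biological replicates, present each dose alongside its measured nicotine concentration, and write up the study as run.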